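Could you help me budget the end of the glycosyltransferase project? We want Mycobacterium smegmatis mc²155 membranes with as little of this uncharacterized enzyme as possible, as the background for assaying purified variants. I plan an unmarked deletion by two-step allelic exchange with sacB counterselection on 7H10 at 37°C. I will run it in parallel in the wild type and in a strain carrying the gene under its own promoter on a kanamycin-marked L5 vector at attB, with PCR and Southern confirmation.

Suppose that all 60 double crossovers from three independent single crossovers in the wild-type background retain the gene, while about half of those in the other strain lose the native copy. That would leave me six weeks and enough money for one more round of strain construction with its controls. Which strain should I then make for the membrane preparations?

The best background would contain no enzyme at all, so the first question is whether those counts rule out a null. They show convincingly that a second copy makes deletions easier to recover. However, a viable mutant could also go missing because its siblings outgrow it or because it tolerates sucrose selection poorly. Neither arm tests whether an established deletion strain can live without the second copy.

You would already have the strain needed to find out, with its native locus deleted and its only intact gene at attB. Resident L5 vectors can be exchanged in one transformation, which fits your six weeks.

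I would try for a true null by swapping in an empty L5 vector with a different marker, leaving kanamycin out of the plates. Run the gene-carrying version in parallel so that a failure is interpretable. Since the old vector can persist, require kanamycin sensitivity and loss of the gene by PCR and Southern blot. If verified empty swaps arise about as readily as control swaps, prepare your membranes from that null.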